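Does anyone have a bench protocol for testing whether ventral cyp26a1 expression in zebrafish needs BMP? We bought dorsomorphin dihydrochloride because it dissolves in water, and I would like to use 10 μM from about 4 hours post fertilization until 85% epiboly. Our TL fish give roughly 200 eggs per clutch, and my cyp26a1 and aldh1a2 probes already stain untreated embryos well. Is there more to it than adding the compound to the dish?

Dechorionate the embryos before you add the compound. It is easy to assume that a small molecule will reach them anyway, but your intended treatment is reported to be much less effective with chorions on. Ventral cyp26a1 might then persist and give you a false negative.

1. Dissolve the salt in water at 10 mM and freeze aliquots at −80°C.
2. Line dishes with 1% agarose in E3 to prevent sticking. Pour it thin, or pre-equilibrate treatment dishes with drug, so that it does not dilute the dose.
3. Around 3 hours post fertilization, place embryos for both groups, plus extras, in 0.5 mg/mL pronase. Swirl gently and end digestion as soon as chorions start collapsing.
4. Rinse through three changes of E3. Use a wide, fire-polished glass pipette and never let the embryos touch air.
5. Between sphere and dome (4–4.3 hours), put about 30 into 5 mL of E3 plus 5 μL of stock, carrying over little liquid. Substitute water for stock in controls.
6. Grow them at 28°C in darkness to 85% epiboly, judged by morphology.
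7. Fix in 4% paraformaldehyde overnight at 4°C, wash, and store in methanol. Keep several alive to look for elongation during early somitogenesis and abnormal tails at one day.

You should get moderate dorsalization, with ventral cyp26a1 missing and strong dorsal aldh1a2 spreading ventrally. Score the ventral cyp26a1 domain alone, since the gene is also expressed at the margin and in anterior neurectoderm. If the response disappoints, make sure the chorions were off before trying higher, less specific doses.

The chorion advice traces to just one lab, which did not quantify the difference or test the mechanism. It does not establish a problem for other inhibitors or free-base dorsomorphin in DMSO. To check your own conditions, compare how often and how severely intact and dechorionated siblings dorsalize, with vehicle controls for each.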